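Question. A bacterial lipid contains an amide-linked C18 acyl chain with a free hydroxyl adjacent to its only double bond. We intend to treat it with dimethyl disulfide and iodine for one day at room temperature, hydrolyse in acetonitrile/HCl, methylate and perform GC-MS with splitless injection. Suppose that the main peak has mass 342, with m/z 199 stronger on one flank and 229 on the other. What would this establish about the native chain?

Model answer. The chain is observed only after successive chemical treatments, each assumed to do a single job. Fragile structures can respond in other ways, so even the dominant signal may belong to something made at the bench. In Western blotting, for example, warm, harsh detergent can turn most of a membrane protein into an aggregate, which is then taken for a form made by the cell.

Here the vulnerable species is the hydroxy adduct, and the harsh step is hydrolysis. Reading the two fragments as two native chains would overstate the lipid's diversity.

A free allylic alcohol initially gives mainly the normal bis(methylthio) adduct. Acetonitrile/HCl destroys this, leaving about 60% allylic mono(methylthio) alkenes, with sulfur at either end of the allylic unit. Prior acetylation would not help, because acetates give mainly the same pair, and only minor tris(methylthio) products, even after four days.

Subtracting 86 from each ion gives flanking groups of 113 (octyl) and 143 (the ester end). This places the unit at carbons 8–10, without fixing the double bond. To finish, hydrogenate fresh lipid over Adams' catalyst before hydrolysis, then acetylate, methylate and read the alpha-cleavage ions. Oxygen at carbon 10 means an 8,9 double bond, whereas oxygen at carbon 8 means a 9,10 bond.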